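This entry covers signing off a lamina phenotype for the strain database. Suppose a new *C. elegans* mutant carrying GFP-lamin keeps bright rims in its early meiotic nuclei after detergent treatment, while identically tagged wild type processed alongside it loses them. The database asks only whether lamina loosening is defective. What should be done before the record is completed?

Extraction is enough here. It is a normal-looking extraction that can conceal a partial defect and demands the rim-to-interior ratio from unextracted gonads. This mutant retains lamin that its control loses, which is already a defect.

1. Check that both strains had 0.5% Triton X-100 in PBS for 5 min, then 2% formaldehyde for 10 min, with imaging within 24 h. Matched handling lets you attribute the difference to genotype.
2. Select early meiotic nuclei only. Wild-type lamin regains its detergent resistance by mid-pachytene, so bright rims there would not mark a mutant.
3. Subtract background and express their rim signal as a percentage of the mitotic-zone rim signal in the same gonad. This allows for differences in overall brightness between specimens.
4. Compare the strains using one value per gonad, because nuclei in the same gonad share their exposure to detergent.
5. Enter the percentages so that others can see the basis for the call, and record the strain as defective in lamina loosening.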